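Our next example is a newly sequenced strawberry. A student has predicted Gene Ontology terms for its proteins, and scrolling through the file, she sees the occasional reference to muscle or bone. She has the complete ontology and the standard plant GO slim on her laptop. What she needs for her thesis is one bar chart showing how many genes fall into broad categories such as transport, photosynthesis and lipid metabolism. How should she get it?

She should map the predictions straight to the plant slim and count each gene once per category.

If she needed detailed plant labels, we would have more work to do. Chopping off animal branches can take real plant functions with them, so we would grow an allowed set upward from experiments across plants and review the conflicts. But remember that she wants only broad categories. Slim mapping climbs the intact ontology, and nothing gets pruned along the way. Her caption should simply say that the annotations are predicted and the categories overlap.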